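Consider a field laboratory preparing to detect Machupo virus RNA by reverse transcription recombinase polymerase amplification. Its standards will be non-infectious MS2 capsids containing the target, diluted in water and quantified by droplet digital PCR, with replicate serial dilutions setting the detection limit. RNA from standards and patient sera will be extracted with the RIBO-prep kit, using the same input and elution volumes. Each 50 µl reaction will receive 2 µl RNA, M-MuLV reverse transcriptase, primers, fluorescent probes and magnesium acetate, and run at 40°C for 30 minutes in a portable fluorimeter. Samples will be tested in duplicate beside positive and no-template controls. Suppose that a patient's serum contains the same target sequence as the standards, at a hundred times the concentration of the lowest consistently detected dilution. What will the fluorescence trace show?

Your detection limit comes from capsids in water, so the main question is whether serum would make the same amount of target harder to detect. Serum proteins, haem or residual extraction reagents could slow the enzymes or affect fluorescence. However, RIBO-prep uses guanidinium lysis followed by precipitation and washing, which inactivates RNases and removes most inhibitors. The 2 µl of eluate then makes up only 4% of the reaction, and recombinase polymerase amplification is fairly tolerant of serum components. Modest carryover might delay the rise or lower the plateau, but erasing the signal would take something like a hundredfold loss of effective sensitivity. That is unlikely with a properly washed and dried pellet.

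You might also wonder whether the standards overstate RNA recovery. They are packaged RNA and pass through the same extraction, with the same input and elution volumes, so your limit already includes the losses from lysis, precipitation and sampling only 2 µl. Enveloped Machupo virions lyse readily in guanidinium, and the identical target sequence rules out primer or probe mismatches. Even if serum cut recovery by a rough factor of two to five, you would still be twenty to fifty times above the lowest consistently detected level.

You should therefore see a clear positive trace in both duplicates: a short flat baseline, then a steep rise that crosses the threshold well within 30 minutes and bends towards a plateau. As a rough estimate, the rise should begin at 5 to 15 minutes, earlier than for the limiting dilution and close to, or slightly later than, a water standard of the same concentration. The positive control should rise and the no-template control should stay flat. Spiking capsids into negative serum would establish the clinical detection limit for borderline samples, but this sample should be comfortably detected.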